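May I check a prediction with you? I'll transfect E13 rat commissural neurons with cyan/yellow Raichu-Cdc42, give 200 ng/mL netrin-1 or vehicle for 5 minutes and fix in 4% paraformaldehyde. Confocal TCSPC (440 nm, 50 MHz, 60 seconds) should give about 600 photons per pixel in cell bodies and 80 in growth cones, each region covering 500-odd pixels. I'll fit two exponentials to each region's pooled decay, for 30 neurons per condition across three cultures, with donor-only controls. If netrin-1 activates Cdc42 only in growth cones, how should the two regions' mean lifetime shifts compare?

Active Cdc42 closes the Raichu sensor and increases FRET, which shortens the cyan donor's lifetime. My first thought is that 80 photons is far too few for two exponentials, so could dim growth cones give a false difference? But you're pooling 500 pixels, giving roughly 40,000 photons per growth cone and 300,000 per cell body. That should fix the mean lifetime to within a few tens of picoseconds even in growth cones, before averaging over 30 neurons. Each region also has its own similarly bright vehicle comparison, so counts aren't a problem. Relative to vehicle, expect mean donor lifetime to fall in growth cones and stay essentially unchanged in cell bodies.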